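Equal stress gene readings from tissue dissociated warm and tissue dissociated cold are easily taken as proof that the stress was there in the animal. But chilled cells still react to being pulled apart, so both preparations can contain the same artefact. Agreement between a harsh method and a milder one proves little when cells remain active in both.

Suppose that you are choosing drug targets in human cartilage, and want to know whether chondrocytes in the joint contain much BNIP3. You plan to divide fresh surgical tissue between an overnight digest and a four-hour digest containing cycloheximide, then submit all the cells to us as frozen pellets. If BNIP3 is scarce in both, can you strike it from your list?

Both routes extract the cells alive, leaving them free to change along the way. The short digest is the counterpart of the cold preparation: cycloheximide stops protein synthesis, but signalling and degradation continue. BNIP3 is depleted during ordinary isolation, and blocking its replacement is unlikely to protect it. Two low readings could therefore cost you a real target.

Sequencing laboratories can label newly made RNA to expose their artefact, but marking new molecules would not recover a lost protein. We ask you to fix the cartilage before digesting it. Use 0.1% paraformaldehyde for 2 hours at 4°C, wash, and follow with 0.1% pronase for an hour and 0.1% collagenase overnight at 37°C. You will still recover cells, in which we can quantify around 7,000 proteins. Judge BNIP3 from those.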